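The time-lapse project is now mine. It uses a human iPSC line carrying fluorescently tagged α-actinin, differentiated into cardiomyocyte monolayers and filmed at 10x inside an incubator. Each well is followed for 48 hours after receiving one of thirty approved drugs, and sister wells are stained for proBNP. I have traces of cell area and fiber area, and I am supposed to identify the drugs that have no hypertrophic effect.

These traces arise from thresholding flat projections, which need not reflect signaling. Endothelin-1 can brighten stained fibers by a third, trim their detected area and leave footprints unchanged. Both morphology and proBNP can miss doubled to quintupled NPPA or NPPB transcripts.

I will therefore run 24-hour qPCR on all thirty drugs across differentiations, computing 2^−ΔΔCq with two housekeeping genes. I will clear a drug only when endothelin-1 and the gentler 10 nM bryostatin-1 register and both genes' upper confidence bounds remain below my vehicle-based cutoff. Live reporters may behave differently, so I will film both controls too.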